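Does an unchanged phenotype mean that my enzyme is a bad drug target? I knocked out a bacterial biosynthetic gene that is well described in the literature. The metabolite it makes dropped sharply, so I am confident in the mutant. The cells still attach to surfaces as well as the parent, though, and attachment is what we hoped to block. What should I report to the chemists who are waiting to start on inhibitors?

Report that this gene feeds the metabolite pool and is dispensable for attachment. You cannot yet say that about the enzyme family. An inhibitor may hit several related proteins, whereas you removed one, and a copy that makes very little of the total can be the one the phenotype needs. Acinetobacter baumannii illustrates this: cells without PPK1B are low in polyphosphate but form biofilm, and cells without PPK1A keep their polyphosphate but form less biofilm.

Start by searching your own strain's genome with the protein sequence. Names and old papers can overlook paralogs. Include unrelated families that make the same metabolite, and identify exactly which gene you removed. If it is the only enzyme for the reaction, your negative reading is reasonable.

Otherwise, the most valuable experiment is to disrupt each copy and score attachment regardless of what happens to the metabolite. Measure both, but never use depletion as the entry requirement. When all the single mutants attach normally, combine the mutations to look for redundancy. Keep phase variant and passage history alike across strains, and compare fresh and passaged cultures.

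Next, if an inhibitor exists, verify it against every purified isoform and select a dose using dose-response and growth curves. Expose the parent and all mutants to vehicle or compound. Fit attachment = genotype + treatment + genotype × treatment as a two-way ANOVA, followed by Tukey comparisons. The mutant lacking the relevant copy should look like the treated parent and gain no additional defect from treatment, provided the assay has room to fall. Continued sensitivity suggests another target, perhaps a remaining paralog.

Finally, confirm by complementation or a second allele, and give the chemists a conclusion for each isoform and endpoint.

The PPK1 example comes from a single strain and results elsewhere are mixed, so treat it as a possibility to test in your organism.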